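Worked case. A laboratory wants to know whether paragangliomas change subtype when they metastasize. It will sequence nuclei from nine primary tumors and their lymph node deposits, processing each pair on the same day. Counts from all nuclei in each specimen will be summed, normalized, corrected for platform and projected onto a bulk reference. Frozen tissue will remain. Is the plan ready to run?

Notice that the specimens being compared come from different surroundings, which enter each total. A total reflects whatever was sampled and recovered, so changed background can pass for change in the object of study. Here, lymphocytes could shift a deposit toward immune-rich reference tumors, suggesting a subtype switch that never occurred. Altered cell proportions are the probable cause of such errors, although reports differ among laboratories.

The plan needs one revision: although the reference is bulk tissue, each specimen's main profile should contain only neoplastic nuclei. Select them by markers and inferred copy number, then sum their raw counts. Retain the all-nuclei profiles, and check both against bulk RNA from the remaining tissue. Where a deposit yields few neoplastic nuclei, resample them and leave unstable calls unassigned. Report a switch only if the neoplastic profiles show it.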